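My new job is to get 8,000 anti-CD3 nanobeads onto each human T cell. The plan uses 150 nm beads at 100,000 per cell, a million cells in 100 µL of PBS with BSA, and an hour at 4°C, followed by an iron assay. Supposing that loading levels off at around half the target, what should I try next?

The usual worry would be that the cells are internalising CD3, but the cold largely prevents that. I'm more interested in my reliance on one helping of a reagent that may not be uniform. When a small, active fraction does most of the binding, its exhaustion can halt things amid apparent abundance.

Here that fraction may be the beads with plentiful, well-oriented antibody, though this is unproven. I could abandon a reachable target, thinking that the cells were full. Waiting longer is unlikely to help much.

A single incubation can deliver only about half of what T cells hold, even with 95% of the beads unbound, so I'll try replacing the beads. After 30 minutes at 4°C, I'll spin at 300 × g for 10 minutes, discard the supernatant and resuspend with a fresh dose. I'll start with three rounds, assay twice-washed samples after each, and continue until loading stops rising. Antigen-negative cells treated alike will show how much of the gain is nonspecific.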